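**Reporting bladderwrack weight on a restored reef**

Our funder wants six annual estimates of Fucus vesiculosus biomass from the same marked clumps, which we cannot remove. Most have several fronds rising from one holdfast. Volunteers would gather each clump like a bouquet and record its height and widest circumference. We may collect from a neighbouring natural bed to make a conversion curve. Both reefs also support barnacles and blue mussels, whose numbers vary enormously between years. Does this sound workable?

**Best answer:** It works only while the fronds gather freely. A big mussel year can leave them stitched together with attachment threads, with shells padding out the bouquet. You would report that padding as restoration success, and its disappearance as dieback. Volunteers who tease the fronds apart risk tearing off the growth you want to follow.

Try this instead:

1. Record each clump's length, L, and its circumference, c, around all stipes 2–3 cm above the holdfast, keeping tape position and pull consistent.
2. Do likewise for roughly 200 clumps in the natural bed, then collect them and weigh them free of animals.
3. Regress ln(weight) on ln(L × c).
4. Exponentiate predictions and multiply by exp(s²/2), where s is the residual standard deviation.

The widest circumference may well win on cleaned specimens, but that says nothing about whether you can take it on a fouled reef.

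This advice is borrowed from limited experience with Ascophyllum. Bladderwrack is built differently, so fit your own coefficients, confirm that stipe girth improves on length alone, and see whether two volunteers get matching readings.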